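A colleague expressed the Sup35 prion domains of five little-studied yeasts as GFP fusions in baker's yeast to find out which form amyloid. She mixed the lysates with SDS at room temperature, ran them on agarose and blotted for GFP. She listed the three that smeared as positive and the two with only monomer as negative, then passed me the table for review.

Some amyloids enter an agarose gel only after boiling, so her two negatives are premature. She should split each lysate in SDS buffer, boil half for about 7 minutes, and run it beside the unheated half. A polymer smear in either lane is evidence of amyloid. She should not require collapse to monomer, since resistant amyloids can partly survive boiling. A familiar heat-sensitive prion run alongside must collapse, to show that heating worked. Entry only after boiling is documented for just one ortholog, but paired lanes will show whether hers behave similarly.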